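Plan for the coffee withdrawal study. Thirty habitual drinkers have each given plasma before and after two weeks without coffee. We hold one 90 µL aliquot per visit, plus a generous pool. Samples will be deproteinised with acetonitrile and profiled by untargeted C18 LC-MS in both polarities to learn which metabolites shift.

A quick solvent-only extraction could make real shifts look absent by giving weak, scattered peaks, possibly through loss of protein-bound metabolites. We will therefore first mix each aliquot with 10 µL of 10% formic acid, reaching 1% (v/v), and only then precipitate with 400 µL of cold acetonitrile. Smaller doses underperform, and acidifying the supernatant recovers nothing. Intensity should rise in both polarities, and reproducibility mainly in positive mode. As evidence is limited, we will confirm this beforehand on five pool replicates per preparation, then treat all tubes alike.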